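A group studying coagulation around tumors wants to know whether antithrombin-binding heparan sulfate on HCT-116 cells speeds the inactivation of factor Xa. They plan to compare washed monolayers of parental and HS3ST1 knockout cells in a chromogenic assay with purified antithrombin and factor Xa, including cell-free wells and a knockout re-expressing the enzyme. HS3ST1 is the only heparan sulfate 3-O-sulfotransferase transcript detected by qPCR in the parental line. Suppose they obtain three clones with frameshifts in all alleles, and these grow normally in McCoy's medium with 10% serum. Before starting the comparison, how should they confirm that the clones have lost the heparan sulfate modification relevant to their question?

Frameshifts in every allele make loss of the enzyme likely, and no other family member was detected. Still, an altered protein can retain activity, and a scarce transcript can escape qPCR. What matters for factor Xa is whether the surface still carries the 3-O-sulfated sites that bind antithrombin, so I want to measure that binding.

Total heparan sulfate staining would barely register such a rare modification. Routine disaccharide analysis could also miss it, because these sites tend to survive lyase digestion as larger fragments. Using the Xa assay itself as confirmation would assume the answer to their question.

The serum brings bovine antithrombin, which might occupy sites, but binding is reversible and washing should release most of it. Serum, or the peptone in McCoy's medium, might contribute traces of glycosaminoglycan, although I doubt much would remain on washed cells. Any secreted sulfotransferase in serum would lack a useful supply of its sulfate donor outside the cell. I see no reason to change the culture conditions.

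Harvesting matters more, since trypsin cuts the proteoglycans that carry these chains and could make every line look negative. EDTA avoids that. The probe also needs thought, because attaching dye to lysines can damage the heparin-binding site of antithrombin. Unmodified protein detected with an antibody avoids this, and a clear parental signal would show that any heparin left from its purification is not blocking binding. Dead cells bind proteins indiscriminately, but they can be gated out.

I would have them measure antithrombin binding by flow cytometry on live, washed, EDTA-detached cells, comparing all three clones with the parent at physiological salt and a low probe concentration, around 50 nM. The two controls I would include are heparinase-treated cells to define background and the planned re-expressing line to show that binding returns. Clones that fall to that background while the parent stays clearly above it have lost the relevant sites, within the sensitivity of the assay. I expect that outcome and am confident that this is sufficient confirmation.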